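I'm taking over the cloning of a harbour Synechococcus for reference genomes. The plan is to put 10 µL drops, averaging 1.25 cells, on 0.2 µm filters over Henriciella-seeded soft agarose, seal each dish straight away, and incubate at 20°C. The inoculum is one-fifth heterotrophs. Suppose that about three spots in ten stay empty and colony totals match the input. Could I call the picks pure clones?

That count follows only the organism I can see, and each founder would begin in a puddle that it may share. While liquid connects them, unseen cells can swim about and multiply, so starting apart doesn't keep them apart.

The numbers would support one cyanobacterial founder per colony, but say nothing about purity. With one heterotroph per four cyanobacteria, independently dispersed, about 27% of spots would start contaminated. Sealing them wet lets those bacteria reach colonies that might otherwise have stayed clean, and I could send mixtures for sequencing.

I'll keep the helpers and the filter, which provide chemical support without contact. First, though, I'll passage the culture in exponential phase, aiming for under 10% heterotrophs. Each filter will go down immediately before spotting, and each dish will stay open under laminar flow for 30–60 minutes, until the spots are entirely dry. If counts then match the input, I'll pick many separate colonies into 200 µL of medium and put 20 µL of each into 180 µL of marine broth. I'll label a clone pure only if its broth stays clear for three days and SYBR reveals no cells without chlorophyll, checking again after scale-up.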